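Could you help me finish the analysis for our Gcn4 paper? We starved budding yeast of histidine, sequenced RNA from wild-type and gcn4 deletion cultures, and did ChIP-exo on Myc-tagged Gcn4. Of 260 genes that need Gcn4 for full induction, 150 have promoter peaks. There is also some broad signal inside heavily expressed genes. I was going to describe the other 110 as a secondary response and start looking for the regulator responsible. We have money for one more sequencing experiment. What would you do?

Hold off on that search, because Gcn4 may itself occupy some of those 110 promoters. ChIP can fail at bound sites. For the Hap complex, it loses around one in three, often close to transcription starts. Gcn4 may behave differently, so see how many independently established targets you recovered, and whether the misses differ in start-site distance or accessibility.

Begin at your desk. Other strong Gcn4 ChIP datasets may supply many missing peaks, though a gene that is negative twice could still be bound. Search all 260 promoters for the motif, extending a little into the transcript. Peaks over promoter motifs make genes likely direct, while your broad internal signal should be discounted. Only genes lacking both peak and motif belong under "likely indirect."

Most importantly, report motif-bearing genes without peaks as possibly direct, with binding unconfirmed. Some matches will be accidental, so rank amino acid biosynthesis genes with proximal motifs highest.

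Spend the money on UV footprinting. Bound protein changes pyrimidine dimer formation, so neither crosslinking nor antibodies are involved, and your motif has the necessary adjacent pyrimidines.

1. Run deep, replicated CPD-seq on irradiated starved cells, both wild-type and deletion, and on irradiated naked DNA.
2. Scale libraries by total dipyrimidine reads. For both strands at every position around each motif, take cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Make established sites your positives. For negatives, take several thousand motifs lying at least 100 bp within coding regions.
4. Pick positions by information gain, keeping damage increases as well as decreases.
5. Fit a random forest, also trying a neural network if positives are scarce, and score all motifs. Assess cross-validation by misses and false calls, since ROC area can flatter.
6. Keep the deletion out of training and verify that its footprints vanish. Then compare Gcn4 dependence across footprint-only, ChIP-only and shared genes.

Faint footprints may go unseen, and occupancy does not prove regulation, so mutate the motif at any gene central to your argument.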